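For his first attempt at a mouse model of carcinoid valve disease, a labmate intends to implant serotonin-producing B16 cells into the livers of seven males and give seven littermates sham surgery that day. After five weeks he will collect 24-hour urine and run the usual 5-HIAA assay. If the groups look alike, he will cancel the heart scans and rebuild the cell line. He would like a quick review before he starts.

The cancellation rule could throw away a model that works. Mice with these tumors can develop enlarged right heart valves with almost no change in urinary 5-HIAA. He should measure serotonin and creatinine in those same collections and compare log(serotonin/creatinine) between implanted mice and shams. Because the pattern varies from lab to lab, this cohort should be his check of which marker separates the groups. If only serotonin does, he should adopt it as his main readout, report both, and keep the scan booking.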